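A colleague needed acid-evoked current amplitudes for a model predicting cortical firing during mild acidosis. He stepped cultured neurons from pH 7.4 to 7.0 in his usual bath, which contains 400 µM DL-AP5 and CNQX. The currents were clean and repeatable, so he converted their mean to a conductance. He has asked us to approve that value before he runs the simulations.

The conductance is probably too high. L-AP5, half of his racemate, potentiates acid-sensing ion channel 1a (ASIC1a) near pH 7.0, so the model could exaggerate firing. Lowering the dose is not a dependable fix.

He should record again in 50 µM D-AP5 and 10 µM NBQX, matching pH within 0.02 units after adding drugs. Steps should be over a minute apart, and ASIC blockade should abolish the current. The evidence for this interaction is limited, so comparing the isomers himself is worthwhile. He must do that at pH 7.0, because saturation hides the effect at 6.0. To keep CNQX, he should first test it with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors.

If the model extends to ischemia, it also needs glutamate, which at 500 µM can nearly double this current. Even blockers with no direct ASIC action can raise glutamate during oxygen-glucose deprivation and worsen death. Any injury data used for validation therefore need glutamate measurements and groups with and without ASIC1a inhibition.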